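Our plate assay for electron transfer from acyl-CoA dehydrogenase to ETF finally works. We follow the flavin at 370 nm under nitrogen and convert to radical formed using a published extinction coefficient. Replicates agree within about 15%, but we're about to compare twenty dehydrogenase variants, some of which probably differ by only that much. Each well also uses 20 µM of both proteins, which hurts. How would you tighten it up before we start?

I would switch to initial rates with catalytic dehydrogenase, which saves protein and reveals differences that endpoints hide.

1. Start with 10 to 50 nM dehydrogenase, 10 µM ETF and 50 to 100 µM acyl-CoA, confirming that rate scales with enzyme.
2. Add glucose, glucose oxidase and catalase, since residual oxygen erodes the radical.
3. Use master mixes, hold the temperature constant, and normalize variants by bound FAD.
4. Randomize positions and express rates relative to wild type on each plate, which cancels the extinction coefficient while ETF is mostly unbound. At equimolar protein, binding might lower the radical's absorbance differently between variants, so if you stay there, compare spectra of preformed radical and dehydrogenase, mixed versus summed.

Aim for 5% scatter, with quadruplicates on three days, and confirm close calls with fresh preparations. If your ETF fluoresces well, following its quenching (excitation 340 nm, emission 490 nm) needs only 1 to 2 µM.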